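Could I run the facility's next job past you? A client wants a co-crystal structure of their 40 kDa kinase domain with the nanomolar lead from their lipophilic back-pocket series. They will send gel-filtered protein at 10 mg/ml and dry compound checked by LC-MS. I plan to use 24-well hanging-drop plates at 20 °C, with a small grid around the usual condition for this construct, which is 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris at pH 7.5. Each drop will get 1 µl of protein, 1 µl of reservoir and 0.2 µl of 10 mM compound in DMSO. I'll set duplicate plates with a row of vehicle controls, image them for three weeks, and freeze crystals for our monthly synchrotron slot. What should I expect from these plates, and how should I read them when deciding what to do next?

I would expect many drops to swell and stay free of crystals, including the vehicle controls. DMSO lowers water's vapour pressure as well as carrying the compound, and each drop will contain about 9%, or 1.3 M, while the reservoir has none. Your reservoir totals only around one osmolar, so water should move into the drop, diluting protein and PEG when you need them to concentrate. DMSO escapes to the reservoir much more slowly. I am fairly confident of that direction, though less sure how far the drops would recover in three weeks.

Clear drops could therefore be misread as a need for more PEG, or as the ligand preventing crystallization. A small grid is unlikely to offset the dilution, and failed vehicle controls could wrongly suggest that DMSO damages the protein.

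Adding equal DMSO to the wells should remove that imbalance. The solvent also has to be judged by what happens to the compound after mixing. Will a lead that dissolves in neat DMSO remain dissolved at nearly millimolar strength in 9% DMSO and ammonium sulfate? Quite possibly not, so expect precipitate in the compound drops.

Tight binding might make that seem harmless. Only experimental evidence, and not much of it, indicates otherwise: heavy precipitation can go with complete failure to crystallize, and changing the stock vehicle can rescue it. Micelles holding the ligand are a suggested explanation.

Start with DMSO, but keep some dry compound back, and inspect a few protein-free drops on the first day. If they and the complex drops precipitate heavily while vehicle controls do not, reset at the same dose from a stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Do that before concluding that the complex needs different reservoirs.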